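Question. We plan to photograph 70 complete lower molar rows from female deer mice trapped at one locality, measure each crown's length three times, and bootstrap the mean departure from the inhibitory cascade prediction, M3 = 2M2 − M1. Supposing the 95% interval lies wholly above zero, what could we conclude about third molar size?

Model answer. Mixed populations or sexes would be the usual worry, but these are females from one place. More important is that a broad property, size, is represented by just one of its reasonable definitions.

Resampling carries such a choice into every repeat, so the interval omits any uncertainty due to it. Plankton feeding modes inferred from RNA, for instance, can change with the reference database, probably because missing references resemble silent genes, and resampling the reads never reveals this.

Here the fixed choice is length. Area also depends on width: a wide second molar raises the area prediction, while a narrow third lowers the observed value. Calling the tooth oversized would therefore claim too much.

We could conclude only that it is longer than predicted. The same third molars can exceed the prediction by length and fall short by area, although this is known from just one rodent species, and neither measure is established as better. Measure maximum widths on the same photographs and multiply by length. Calculate D = (M3 − 2M2 + M1)/M1 for each mouse under both measures, and report each mean with its 95% interval. Say simply "larger" only if both intervals lie above zero.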